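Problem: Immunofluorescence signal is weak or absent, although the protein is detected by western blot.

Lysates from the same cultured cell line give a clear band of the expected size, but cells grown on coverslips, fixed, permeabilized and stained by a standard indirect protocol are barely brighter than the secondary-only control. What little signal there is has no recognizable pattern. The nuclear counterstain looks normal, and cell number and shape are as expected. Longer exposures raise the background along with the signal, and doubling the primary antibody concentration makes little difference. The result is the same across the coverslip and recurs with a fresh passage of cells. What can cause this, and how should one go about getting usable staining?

Most likely the antibody doesn't recognize its epitope in fixed cells. A western presents denatured protein, whereas in cells the epitope may be folded away, covered by a partner or altered by crosslinking. The lack of response to more primary fits this. Check whether the antibody has been validated for immunofluorescence, and under what conditions.

Compare preparations side by side, each with a secondary-only control. Try 4% formaldehyde for 10 minutes followed by 0.2% Triton, methanol at −20°C for 10 minutes, and formaldehyde followed by unmasking with either 1% SDS for 5 minutes or citrate, pH 6, at 95°C for 10 minutes. Use coated coverslips for the harsher treatments, wash well, and incubate the primary overnight at 4°C.

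The next possibility is that the protein is too scarce or diffuse to see, since a blot pools many thousands of cells into one band. A bright far-red secondary helps by avoiding most autofluorescence, and tyramide amplification gives much more signal, provided the primary is specific. Alternatively, permeabilization may be extracting the protein, particularly if it is soluble or loosely membrane associated. In that case try 0.1% saponin, kept in all antibody and wash solutions, although nuclear targets generally need Triton. Even saponin or fixation itself can remove a loosely bound protein from its organelle. This varies between proteins, so check by imaging a fluorescent fusion live and again after processing.

Rule out a detection fault in the same run by staining with a proven primary from the same host species and the same secondary. If that fails too, check the secondary's species and isotype specificity, its age and the imaging channel.

The most informative test is to express a tagged version of the protein and stain for both tag and target. If tag-positive cells remain negative with your antibody, epitope recognition is the problem. If they stain brightly, endogenous abundance is probably limiting.

If no condition works, switch to an antibody against a different region, or tag the protein, ideally at its endogenous locus. Confirm that any pattern you obtain disappears after knockdown or knockout, which also checks that the western band is really your protein.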